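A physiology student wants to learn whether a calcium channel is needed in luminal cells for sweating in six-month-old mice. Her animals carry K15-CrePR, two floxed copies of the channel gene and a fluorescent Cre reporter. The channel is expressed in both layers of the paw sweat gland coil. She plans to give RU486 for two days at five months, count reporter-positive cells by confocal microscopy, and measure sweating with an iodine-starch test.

**Question 1. Would reduced sweating show that luminal cells need the channel?**

No. The K15 promoter appears to grow less selective as sweat glands mature, and even a two-day adult pulse causes recombination in myoepithelial cells. These could be a sizable share of the targeted cells. Reduced sweating might therefore reflect impaired luminal secretion, impaired myoepithelial contraction or both. Trimming or postponing the pulse is unlikely to separate these explanations.

**Question 2. How should she target luminal cells and still study six-month-old animals?**

She should induce while the glands are developing and let the animals age afterward. First, she pilots a dose for pups and gives it daily from postnatal day 5 through day 9.

Next, she collects baseline paws on day 22, staining for luminal K8 or K18 and myoepithelial p63 or smooth muscle actin. For every mouse, she counts confocal stacks and divides reporter-positive myoepithelial cells by all reporter-positive coil cells. She proceeds if the result is near zero and luminal labeling is well above that of vehicle controls. If not, she tries a smaller dose on the same days or validates another luminal driver.

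The remaining littermates receive no further RU486 and are tested and collected on day 180. Age-matched vehicle controls from separately housed litters reveal leaky recombination. Finally, she compares endpoint and baseline labeling separately in coil, duct and epidermis to see whether it has remained luminal.

**Question 3. What must she verify before trusting the outcome?**

Evidence for the age effect is mixed between labs, and dose or reporter sensitivity may contribute. She should test it with an adult-induced pilot carrying the same reporter, where both layers should be marked. She must also confirm loss of the channel itself, since a reporter does not guarantee deletion. Because early deletion could disturb gland formation, she should compare gland structure and sweating with induced mice whose channel gene is intact.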